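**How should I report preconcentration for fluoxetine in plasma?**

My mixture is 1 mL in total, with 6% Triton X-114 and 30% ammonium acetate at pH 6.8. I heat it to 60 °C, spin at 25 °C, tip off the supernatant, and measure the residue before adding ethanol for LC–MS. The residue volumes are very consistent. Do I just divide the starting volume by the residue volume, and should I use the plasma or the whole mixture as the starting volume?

**Best answer**

Either starting volume works if you say which you used, but check your denominator first. At 20–30% ammonium acetate, you can get aqueous liquid on top, surfactant in the middle, and more aqueous liquid at the bottom. Tipping the tube leaves the last two together, so your residue may include salt solution. That error can be very repeatable.

1. Prepare a fresh plasma tube and inspect it straight after spinning. Count the layers and find the viscous one.
2. Decant the upper aqueous layer, keeping it and recording its volume.
3. If there were three layers, push a microsyringe needle down to the bottom and slowly draw out the lower liquid. Keep and measure this too. This is the step your procedure lacks.
4. Spin the remaining phase again and remove any water that separates.
5. Measure the surfactant volume, Vs, and then add ethanol.
6. Calculate theoretical preconcentration as Vsample/Vs and the phase ratio as Vs/(Vupper + Vlower). Allow for the ethanol when describing the injected solution.

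Your present calculation would be low by a factor of 1 + Vlower/Vs. Expect Vs to be roughly a tenth of the mixture, so even 100 µL of trapped liquid would cut your answer about in half. There is no established lower-layer volume that you can subtract from your old readings.

Assay both saved layers for fluoxetine, compare spikes added before and after extraction to obtain recovery, and assess matrix effects separately.

You could also try 10% salt, which should give two layers with only modestly less recovery than 20%. Going to 30% can actually reduce recovery. Since fluoxetine is basic, raise the pH to around 10 before adding more salt. The layer behavior is known from just one plasma system, so look again whenever you change salt, pH, surfactant, matrix, or temperature.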